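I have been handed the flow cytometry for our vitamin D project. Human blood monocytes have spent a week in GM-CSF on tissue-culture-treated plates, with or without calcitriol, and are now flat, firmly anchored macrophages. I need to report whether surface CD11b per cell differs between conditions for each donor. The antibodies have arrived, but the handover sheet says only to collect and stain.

These intensities will come from antibody binding to whatever is left on a cell after I detach it. My harvest is therefore part of the measurement. On mouse GM-CSF macrophages, warm Accutase takes away some CD11b signal, probably by cleaving protein. That evidence is slim and may not carry over to human cells or my clone, but incubating until everything floats could create or hide a calcitriol effect.

I'll start with a calcium- and magnesium-free PBS rinse and ten minutes of Accutase at room temperature. When the timer rings, the loose cells go into cold medium with 10% serum. I'll gently scrape the holdouts into cold PBS and add them in, without trying extra warmth or time.

First I need to validate this on spare wells from both conditions. My reference will be 15 minutes of EDTA on ice plus scraping. Using a viability dye and matching live gates, I'll divide Accutase intensity by reference intensity. If the shortfall from one exceeds replicate noise, I'll cut the exposure or adopt EDTA. I'll also compare viability and subsets, since the reference may lose cells selectively.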